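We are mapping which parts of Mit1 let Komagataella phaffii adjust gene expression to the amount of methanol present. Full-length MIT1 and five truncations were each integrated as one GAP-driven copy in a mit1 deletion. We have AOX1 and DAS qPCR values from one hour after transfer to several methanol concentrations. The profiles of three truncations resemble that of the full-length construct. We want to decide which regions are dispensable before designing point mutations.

Calling those three regions dispensable could discard the very ones you want, because the full-length reference is probably defective too. The reason follows from how the readings arise.

Activator abundance, A, changes roughly as dA/dt = s − kA, where s is synthesis and k covers degradation and dilution. It therefore tends toward s/k. Methanol sharply raises s at the native promoter. Under GAP, cells start with activator already made, but s can fall. Targets can thus lead at one hour and trail later, leaving a single-copy strain growing slowly.

With n copies, the level tends toward roughly ns/k. Two copies can restore growth, but multiplying supply does not give it the native dependence on methanol concentration. A truncation cannot be seen to lose a response that its reference already lacks.

This dictates the procedure.

1. Establish a true reference by complementing the deletion with native-promoter MIT1. Compare it with one, two and possibly three verified GAP-driven copies.
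2. Capture any crossover by measuring MIT1, AOX1, DAS and FLD1 before transfer and hourly through hour four. Calculate ΔCt = Ct(gene) − Ct(ACT1), subtract the glucose-grown reference's ΔCt from every sample, and report 2^(−ΔΔCt).
3. Test 0, 0.01, 0.1 and 1% methanol at two to three hours. Reference AOX1 and DAS should be highest around 0.1%.
4. Record growth over several days, with sampling times set by a pilot.
5. Because Mit1 controls both formaldehyde production and consumption, check their balance. Incubate equal volumes of supernatant and Nash reagent at 30°C for 30 minutes, then read at 410 nm, diluting samples to fit 0.04–0.2 mM standards. Lingering formaldehyde suggests imbalance, while none without growth suggests little oxidation.
6. For growth questions, use the lowest dosage matching reference growth and clearance. For your concentration question, rebuild the truncations under the native promoter before ruling out any region.

The model is approximate and the dosage evidence is limited, so rely on your own full-length comparison.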